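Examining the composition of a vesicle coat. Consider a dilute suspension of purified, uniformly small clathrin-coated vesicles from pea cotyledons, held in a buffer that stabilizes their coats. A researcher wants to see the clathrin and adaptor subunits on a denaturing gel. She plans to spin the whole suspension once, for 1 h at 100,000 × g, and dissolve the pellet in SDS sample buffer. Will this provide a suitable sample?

Taking the high-speed pellet is the standard way to collect small vesicles, and its weakness is that any preceding spin can remove material of interest. This matters when compartments are immunopurified from a tissue extract to identify their cargo. In Nicotiana benthamiana infected with Phytophthora infestans, tagged RXLR effectors co-purify with clathrin mostly from a 30,000 × g pellet, while the subsequent 100,000 × g pellet yields little. Someone who discards the first pellet there loses the better fraction.

The pea vesicles, however, are already purified, and the entire suspension enters a single spin. No earlier pellet exists in this step to divert any of them. Nor must they remain intact for capture, as the sample buffer will dismantle them anyway. Adding a slower spin would merely risk dividing the sample between two tubes.

The researcher should therefore pellet at 100,000 × g as planned, carefully withdraw the supernatant, dissolve the pellet in a small volume of sample buffer, heat it and load the gel.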